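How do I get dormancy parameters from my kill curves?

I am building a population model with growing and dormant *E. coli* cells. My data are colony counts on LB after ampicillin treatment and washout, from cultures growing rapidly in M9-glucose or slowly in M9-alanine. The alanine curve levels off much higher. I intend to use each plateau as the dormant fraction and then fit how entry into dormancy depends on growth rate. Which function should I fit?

**Best answer:** Your survivors were treated in M9 but recovered on LB agar, where wall-damaged cells may die. That can lower the fast culture's plateau by more than an order of magnitude while hardly moving the slow one. Any function you fitted would absorb that bias.

Remeasure the plateaus by most probable number (MPN). Wash samples, restore their volume in the matching drug-free M9, and run at least three tenfold series in it, out to sterile wells. Wait until no new wells grow, allowing lag plus about 28 doublings. Convert the pattern with an MPN table and normalize to pretreatment MPN. Use extra wells and independent cultures, since triplicates give only about fivefold precision.

Plate alongside in both conditions, because the loss is not established for every strain. If MPN-to-colony ratios differ, fit the MPN values. Your present curves describe only colony formation on LB.

Even a correct plateau does not establish dormancy, since growing cells can survive too. Image cells before treatment and through regrowth before assigning survivors to a dormant class.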